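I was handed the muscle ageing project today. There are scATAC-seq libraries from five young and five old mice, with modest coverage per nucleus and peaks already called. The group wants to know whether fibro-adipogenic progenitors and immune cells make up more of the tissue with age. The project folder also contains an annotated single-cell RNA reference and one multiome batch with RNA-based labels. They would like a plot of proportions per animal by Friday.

My proportions will just be tallies of labels, so annotation is where this could go wrong. If even a small share of the abundant myonuclei get called immune cells, that could swamp an age effect.

I could feed the existing peaks through the multiome, as bridging doesn't require genes on both sides. But what good is enhancer resolution when each nucleus misses most sites? Gene activity can classify better, presumably because summing tames that sparsity.

So I'll recount both ATAC datasets over gene bodies extended 2 kb upstream, with one annotation and one normalization. The multiome stays as my bridge in Seurat. I'll calculate its ATAC reduction from the gene matrix, project all ten animals into that, and carry over the reference names.

I shouldn't assume a gain in muscle, given how little evidence there is. I'll set aside some multiome cells, hide their RNA, reconcile the label names, and compare genes with peaks by averaging each type's error rate. That won't reveal batch effects. Once I've picked the better input, I'll tally types per mouse and compare ages.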